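Can adding a liquid undo the arrangement that you meant to measure? Microbiologists pour bacteria in molten agar over spots of antimicrobial, then look for gaps in growth. With certain peptides, the gaps form distant streaks, probably because the agar carries material along the surface. An inactive neighbour can get the credit.

Biochemists dip antibody-coated sensors into antigen to measure binding. Some antibodies, held only by a capture protein, fall away faster once antigen binds, and the signal comes out too small. One disturbance appears mechanical and the other molecular, but both experimenters assume that their material stayed where they left it.

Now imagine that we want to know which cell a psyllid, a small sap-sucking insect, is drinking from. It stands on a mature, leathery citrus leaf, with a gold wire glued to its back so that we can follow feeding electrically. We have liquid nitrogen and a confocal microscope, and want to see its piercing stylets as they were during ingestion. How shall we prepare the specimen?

Notice that our evidence is something perched on a surface that is about to be flooded. Whatever is loosely held may depart during that treatment. The psyllid is our peptide or antibody, and nitrogen is the incoming liquid. We know that a direct stream tends to wash aphids off and uproot their stylets. We should suspect that here too, and it would cost us our pointer to the cell.

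So use the leaf as an umbrella. Fix leaf and wire to one holder, rotate until the insect hangs beneath, and pour on the opposite face while recording. For aphids on thin melon leaves, that preserves stylets in only a third to a half of attempts. Our thicker leaf may also freeze through too slowly, which neither analogy could tell us. Pilot both pouring directions, compare stylet retention and tissue preservation, and set the number of freezes from that yield.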